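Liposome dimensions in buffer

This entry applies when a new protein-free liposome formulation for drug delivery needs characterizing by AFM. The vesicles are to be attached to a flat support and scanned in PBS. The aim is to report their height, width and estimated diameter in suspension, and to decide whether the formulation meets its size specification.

The usual approach trusts one surface plus a volume correction, yet some exosomes still measure half the diameter on EDC/NHS-activated carboxyl/methyl gold that they do on poly-L-lysine/glutaraldehyde mica. Which surface suits liposomes is unknown.

1. Coat fresh mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde (30 minutes each, PBS rinses), as a comparator.
2. Load it and your usual surface equally from one stock, in duplicate, with buffer blanks to reveal debris.
3. Compare counts, heights and widths under identical imaging, since shape alone can mislead.
4. Size the stock by electron microscopy, because light scattering overweights large vesicles.
5. Keep your surface if both fit the stock. Otherwise, adopt the closer match.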